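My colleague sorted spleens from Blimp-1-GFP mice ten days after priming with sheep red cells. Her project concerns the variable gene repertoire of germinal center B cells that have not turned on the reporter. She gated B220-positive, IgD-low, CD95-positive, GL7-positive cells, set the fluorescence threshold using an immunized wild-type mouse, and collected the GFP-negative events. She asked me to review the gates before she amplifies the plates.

Her gates suit the question. Requiring GL7 causes trouble when the target is mutated Blimp-1-expressing cells, because they appear to lose GL7 as Blimp-1 rises. In that case, one also collects reporter-bright cells with little GL7 while rejecting the dim ones, which are mostly germline.

She, however, wants only reporter-negative cells. They have not entered that transition, and the standard germinal center gate is the right way to obtain them. Adding GL7-low bright cells would bring in a population outside her project. She should amplify the plates as planned.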